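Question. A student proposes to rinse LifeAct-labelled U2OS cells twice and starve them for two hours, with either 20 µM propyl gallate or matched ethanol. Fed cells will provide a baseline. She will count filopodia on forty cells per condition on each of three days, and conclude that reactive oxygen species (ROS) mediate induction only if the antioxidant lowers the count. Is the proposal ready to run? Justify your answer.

Model answer. The decision rule rests on a reagent's label, and takes "antioxidant" to mean that every oxidant declines. Yet removing a reactive molecule means making it into something else. Where that product is the active messenger, treatment feeds the pathway that it was supposed to interrupt.

In these cells the starting molecule is thought to be superoxide, released at the surface, and the messenger is extracellular H₂O₂. Propyl gallate probably converts the first into the second by mimicking superoxide dismutase. Whatever the exact chemistry, at 20 µM it increases filopodia number in starved cells while leaving fed cells unaffected. The student's rule would therefore reject ROS dependence in a response that has it, and replication would only make her more confident.

The proposal is not ready, because failure of propyl gallate to inhibit cannot show ROS independence. It needs three additions. Starved cells should receive 60 µg/mL catalase, to test whether external H₂O₂ is required. Fed cells should receive 0.2 mM H₂O₂ for two hours, to test whether it is sufficient. Propyl gallate should also be given to fed cells and to starved cells with catalase, to test whether its enhancement needs starvation and peroxide. She should infer H₂O₂ mediation if removal suppresses induction and addition mimics it, with cancellation of the enhancement as further support.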